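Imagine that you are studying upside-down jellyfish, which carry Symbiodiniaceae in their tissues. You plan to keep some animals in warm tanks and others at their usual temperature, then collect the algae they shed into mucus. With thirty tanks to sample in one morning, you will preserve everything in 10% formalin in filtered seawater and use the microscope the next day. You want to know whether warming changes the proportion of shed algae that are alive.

Many of you will say that the question was lost when the formalin went in, since every cell is now dead. Accept that, and you are left with totals, which could be identical in two tanks with very different proportions of living algae.

But these algae still reveal their earlier condition. Add trypan blue, and the ones that entered the formalin alive stay golden-brown. The ones that entered dead turn blue. The likely explanation is that cells fixed alive go on keeping the dye out during a brief exposure.

So disperse the mucus, filter out the debris, and give the cells five minutes in 0.16% trypan blue. Do the same with healthy and heat-killed symbionts that you fixed and stored alongside them. Find the round cells, about 6–12 µm across, with a prominent pyrenoid or accumulation body. Make eight chamber counts, and divide brown by brown plus blue.

That estimates the fraction alive at fixation. To show that the algae can multiply, you would need unfixed mucus. For the warming question, stain tomorrow and compare brown fractions, using one value per independently housed animal.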